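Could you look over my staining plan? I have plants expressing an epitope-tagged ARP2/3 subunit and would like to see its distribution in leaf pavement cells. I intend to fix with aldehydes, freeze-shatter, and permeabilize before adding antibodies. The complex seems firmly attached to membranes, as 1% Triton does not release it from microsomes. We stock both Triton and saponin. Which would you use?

Use dilute Triton, but anchor the protein first with the crosslinker MBS. Aldehyde-fixed cells can lose ARP2/3 during staining however firmly it holds to microsomes, leaving you with a false negative. Saponin alone is unproven.

1. Make a base of 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton, pH 6.9. Add MBS from dry DMSO just before each bath, and avoid Tris, glycine and thiols, which quench it.
2. Before any aldehyde, soak the tissue in base plus 400 µM MBS for 20 minutes at room temperature.
3. Follow with an hour in base plus 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde.
4. Wash, shatter, and permeabilize for an hour in PBS with 0.1% Triton.
5. Rinse in PBS with 0.05% Triton and 50 mM glycine, then stain for the tag and actin.

This advice rests on one group's experience, so include untagged and no-MBS controls, imaged identically. If cells show actin but no tag, revisit the crosslinking.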